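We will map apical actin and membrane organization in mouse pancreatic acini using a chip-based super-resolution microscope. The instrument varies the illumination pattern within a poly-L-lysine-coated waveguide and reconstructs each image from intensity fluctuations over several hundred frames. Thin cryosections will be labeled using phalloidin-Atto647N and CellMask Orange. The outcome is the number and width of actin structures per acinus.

The two labels will go on adjacent sections on separate chips. Together they deposit bright spots on waveguides, with Atto565 phalloidin as well, and reconstruction would render these as small actin structures. All actin measurements will use the CellMask-free section. Membrane stacks will start after illumination through the waveguide has faded chip-bound dye to a plateau. As the spots are documented only qualitatively, we will first compare raw frames of phalloidin alone and the mixture, acquired identically, paying particular attention to the surface beside the tissue.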